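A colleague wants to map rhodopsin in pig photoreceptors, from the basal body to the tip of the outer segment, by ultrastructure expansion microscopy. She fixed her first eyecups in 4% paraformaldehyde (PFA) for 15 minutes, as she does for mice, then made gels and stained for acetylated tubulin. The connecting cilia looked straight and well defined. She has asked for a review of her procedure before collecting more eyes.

Fix the next eyecup in 4% PFA for 3 hours, followed by 2% PFA for 24 hours, and give the fellow eye your usual 15 minutes. Brief fixation leaves dog outer segments broken and unevenly swollen after expansion, probably because their membrane stacks are poorly stabilized. Pig retina may behave similarly. Your tubulin images cannot settle this, since a normal cilium can sit beneath a ruined outer segment.

The longer schedule protects canine outer segments while still allowing roughly fourfold expansion and normal ciliary protein localization. Punch the retina only after fixation, and retain the full SDS denaturation of 90 minutes at 95°C.

The supporting evidence is limited and comes from dogs, which is why you need the paired eye. Stain both preparations for rhodopsin and cone arrestin, and judge their shapes against an unexpanded section. Separately, divide each gel's final diameter by its initial diameter, expecting about 4.2. Confirm that centrin lies inside the axoneme and CEP290 outside it. Adopt the longer schedule if it improves shape, passes these checks and leaves enough signal.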